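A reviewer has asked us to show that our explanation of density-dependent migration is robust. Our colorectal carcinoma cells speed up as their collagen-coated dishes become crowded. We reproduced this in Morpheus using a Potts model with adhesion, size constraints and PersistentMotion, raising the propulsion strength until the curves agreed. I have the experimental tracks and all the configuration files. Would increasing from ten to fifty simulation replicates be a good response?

More replicates would only tighten the error bars around any systematic fault. By raising propulsion, you may have let cells tear into fragments and move through one another, which size constraints do not prohibit. That alone can make crowded cultures look faster.

Give the reviewer a figure comparing your original configuration with a copy that differs only by ConnectivityConstraint, across all densities.

The first panel should show snapshots coloured by cell identity, alongside the percentage of cells having multiple connected components after periodic wrapping is handled. The second, which matters most, should show speed. The third should show persistence time τp, obtained by fitting φ·exp(−τ/τp) to the autocorrelation of unit movement directions, excluding zero lag. Overlay your experimental values on those last two panels.

Also establish that the constraint leaves single cells realistically motile, refitting if required. Scan propulsion and contact energies, as the artefact's extent is poorly characterised.

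If only fragmenting cells accelerate, revise the explanation. Your experimental observation would still stand, but this model would no longer account for it.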